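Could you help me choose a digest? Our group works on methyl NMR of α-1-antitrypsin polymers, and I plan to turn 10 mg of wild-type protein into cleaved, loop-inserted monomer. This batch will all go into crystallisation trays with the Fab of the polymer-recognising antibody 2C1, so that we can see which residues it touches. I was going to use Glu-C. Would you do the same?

Yes. The cut site matters when cleaved monomer is the baseline for small NMR shifts. There, Glu-C cleavage creates differences near the base of sheet A that masquerade as polymer features, and chymotrypsin is needed. Your batch is destined for crystals, and the Glu-C product displays the 2C1 epitope and forms the Fab complex. Glu-C also escapes trapping, which saves protein. Digest as planned, confirm cleavage on a gel and purify the monomer. Then add Fab, isolate the complex by gel filtration and set your trays.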